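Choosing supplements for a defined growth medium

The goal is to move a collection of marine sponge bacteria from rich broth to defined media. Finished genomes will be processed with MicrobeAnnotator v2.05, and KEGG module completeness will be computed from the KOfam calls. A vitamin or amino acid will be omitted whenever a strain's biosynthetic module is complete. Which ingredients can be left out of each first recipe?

A complete score can lead you to omit something the strain needs. Some KOfam profiles carry no bit score threshold, and this software version counts even their feeblest matches as pathway steps.

Before writing recipes, check the called KEGG Orthologs (KOs) against your release's thresholdless entries. If there is no overlap, no deletion is needed. Otherwise, view the e-values, delete the overlapping calls and recompute using each protein's best accepted hit by e-value. A pathway that loses a step is unresolved, since the deleted gene could be real.

Remaining gaps may reflect near misses to profiles with thresholds. From unfiltered results, take each unannotated protein's hits with e-values not exceeding 1e-5 and scores of half the threshold or better. Fill in the KO only if all of them give the same one. Such calls are less dependable than standard assignments.

When an omission relies on a rescued call or short module, examine reference alignments, conserved domains and nearby genes. Annotation cannot establish enzyme activity, so the first recipe remains a growth test. Omit nutrients with well-supported complete pathways, and keep supplying the rest.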